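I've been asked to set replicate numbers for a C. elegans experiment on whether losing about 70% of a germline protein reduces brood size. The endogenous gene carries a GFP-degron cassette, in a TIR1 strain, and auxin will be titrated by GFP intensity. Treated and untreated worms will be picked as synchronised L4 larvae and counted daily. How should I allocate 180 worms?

Age variation is the familiar nuisance in brood counts, but synchronised picking handles it. My power calculation, though, would rest on a percentage measured entirely within an edited strain. If adding the measuring device changes the quantity measured, replication just makes the wrong percentage more precise.

Should the cassette triple expression, worms at 30% fluorescence would hold 90% of the normal protein. I'd spend everything on a convincing negative for a depletion that barely occurred. That's only a suspicion in worms, prompted by the unexplained rise that HA-glmS insertion can cause in Plasmodium.

Before committing the animals, I need to learn whether our insertion shifts expression without auxin. GFP can't tell me, so I'll schedule a native-antibody blot or targeted mass spectrometry on staged tagged worms and their untagged TIR1 parent, each with and without auxin. I'll choose the dose that leaves 30% of the untreated parent's level. Then I'll divide the brood counts among those same four groups, provisionally 15 worms per group on each of three independent occasions.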